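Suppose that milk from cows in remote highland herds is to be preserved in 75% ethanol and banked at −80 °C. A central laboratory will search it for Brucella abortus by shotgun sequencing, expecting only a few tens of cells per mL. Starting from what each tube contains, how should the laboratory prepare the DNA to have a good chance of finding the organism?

A shotgun library samples DNA roughly in proportion to its mass, and most DNA in milk belongs to the cow.

Let B be the mass of Brucella DNA, H that of the host, and O everything else. The expected target share is B/(B + H + O), or about B/H when the host dominates. A bovine cell holds over a thousand times as much DNA as a Brucella cell, and bovine cells are far more numerous here. Total extraction can therefore leave almost no target reads.

Now selectively lyse the animal cells and digest exposed DNA. If fractions b, h and o remain, the share becomes bB/(bB + hH + oO). While host DNA still dominates, the gain is about b/h. Enrichment thus requires only that Brucella lose proportionally less than the cow. In raw milk, expect a gain of roughly tenfold to a thousandfold.

Rejecting this treatment after ethanol storage amounts to assuming that b falls to zero. It does not: B. abortus at a few tens of cells per mL remains detectable in cow's milk stored this way and then depleted. The cells might stay sealed, or they might leak yet lose less than the host. Detection does not tell us that b is large, and a direct sequencing comparison with fresh milk or total extraction is lacking.

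The procedure follows from this reasoning.

1. Work under appropriate containment until inactivation.
2. Reserve an undepleted portion if other bacterial families or resistance genes matter, since some can be lost.
3. Pellet the equivalent of 1 mL of milk at 16,000 × g and resuspend in 200 µL of PBS.
4. Follow the HostZERO protocol, bead beating for 3 minutes at 50 Hz in a precooled mill.
5. Sequence alongside target-free milk and kit blanks. O includes reagent DNA, which in practical experience can resemble enrichment of Pseudomonadaceae.

With B this small, deplete the highland samples.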